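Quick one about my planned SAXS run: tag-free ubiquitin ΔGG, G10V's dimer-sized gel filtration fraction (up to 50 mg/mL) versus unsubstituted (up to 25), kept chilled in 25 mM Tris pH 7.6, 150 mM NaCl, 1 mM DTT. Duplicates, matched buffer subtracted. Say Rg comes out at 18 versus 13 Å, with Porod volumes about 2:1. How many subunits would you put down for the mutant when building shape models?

Your volume ratio is the most direct guide, since the two proteins have essentially the same chain mass and share a buffer. An Rg of 13 Å fits monomeric ubiquitin, so twice its volume suggests about 17 kDa. Doubling a compact sphere would raise Rg to roughly 16.4 Å, while two ubiquitin-sized lobes with centres about 25 Å apart give 18 Å, just as you suppose.

I did consider whether the concentration itself could create the larger particle. At 50 mg/mL you have roughly 6 mM chains, where even ordinary ubiquitin associates weakly. But the mutant already ran as a dimer under the more dilute conditions of gel filtration, and the control still looks monomeric at up to 3 mM. Transient association would have to be extensive and happen to mimic both the doubled volume and the column result, which is unlikely. Crowding can also distort the lowest angles, with repulsion lowering apparent Rg and volume. Hiding a trimer would take about a one-third loss of relative volume as well as a misleading elution position, so I see this mainly as a matter of getting the shape accurate.

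Put down two subunits for G10V and one for the unsubstituted protein. Build the models from a curve extrapolated to zero concentration, or merge dilute low-angle data with concentrated high-angle data, and expect a somewhat elongated, two-lobed dimer.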